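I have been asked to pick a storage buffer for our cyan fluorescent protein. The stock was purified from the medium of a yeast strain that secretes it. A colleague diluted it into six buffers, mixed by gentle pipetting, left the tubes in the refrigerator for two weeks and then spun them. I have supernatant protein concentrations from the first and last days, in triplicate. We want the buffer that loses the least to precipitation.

My first thought is whether these supernatants flatter the protein. That can happen after sonicating E. coli, when bright aggregates get dispersed and escape pelleting. There I would use mild B-PER extraction without sonication, checking it against sonicated halves of the same cultures because labs' experiences are mixed. But this protein was secreted and only gently pipetted, so no step shattered any aggregates. The usual calculation answers the question. I will divide each final supernatant concentration by its starting value and choose the buffer that retains the most, allowing for replicate scatter.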